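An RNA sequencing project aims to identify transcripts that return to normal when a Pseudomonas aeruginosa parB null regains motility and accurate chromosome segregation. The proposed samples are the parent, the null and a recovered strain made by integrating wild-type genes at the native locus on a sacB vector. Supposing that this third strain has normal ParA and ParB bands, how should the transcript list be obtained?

The list depends on the third strain having actually recovered. Such integrants can retain motility and segregation defects behind a normal blot. Because that finding is a lone, unquantified observation, test the strain directly by measuring swimming, swarming and anucleate frequency against parent and null under matched conditions.

If recovery is incomplete, select the second crossover and confirm the wild-type locus by PCR and sequencing. This restores both traits. Collect RNA from the strain whose recovery you have measured, and list the transcripts that change in the null and return to parental levels there.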